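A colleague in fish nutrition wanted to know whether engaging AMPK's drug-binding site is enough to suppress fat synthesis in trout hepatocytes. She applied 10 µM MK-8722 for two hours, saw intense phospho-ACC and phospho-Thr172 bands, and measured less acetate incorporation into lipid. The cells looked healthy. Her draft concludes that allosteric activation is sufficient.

That conclusion is premature. This much MK-8722 can impair respiration in healthy-looking cells, so energy stress and rising AMP may contribute. The intense Thr172 band warns of this without proving it. She should test 0.1 to 10 µM under her assay conditions, find the lowest concentration giving strong ACC phosphorylation with Thr172 close to vehicle, and remeasure lipid synthesis there. About 1 µM or less is a reasonable expectation, but it comes from mammalian cells, so she should confirm that her hepatocytes still consume oxygen normally.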